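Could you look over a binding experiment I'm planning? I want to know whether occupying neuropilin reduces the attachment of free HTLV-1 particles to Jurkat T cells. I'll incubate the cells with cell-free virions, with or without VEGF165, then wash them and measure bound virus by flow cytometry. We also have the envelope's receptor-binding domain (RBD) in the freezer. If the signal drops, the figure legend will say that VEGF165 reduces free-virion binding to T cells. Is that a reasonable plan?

Yes, it is. The first thing I check with an attachment competitor is which form of the virus it will face. VEGF165 reduces the binding of free HTLV-1 virions to T cells, but when the virus comes on infected cells, it does not reduce binding, transmission or the interferon response of plasmacytoid dendritic cells. People go wrong when they carry the first result into a co-culture and assume they have a block.

Your input is cell-free virions, and your legend concerns only their binding. That is the setting in which VEGF165 works, so you have no need for interferon assays, conjugate counts or a transmission arm.

Split one batch of Jurkat cells into virus with vehicle, virus with VEGF165, and a no-virus background sample. RBD makes a convenient inhibition control. Keep the virus input, order of addition and washes the same across the comparison. Subtract background, express binding relative to vehicle within each run, and repeat independently.

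Go ahead as planned, and if the signal falls, use the legend as written.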